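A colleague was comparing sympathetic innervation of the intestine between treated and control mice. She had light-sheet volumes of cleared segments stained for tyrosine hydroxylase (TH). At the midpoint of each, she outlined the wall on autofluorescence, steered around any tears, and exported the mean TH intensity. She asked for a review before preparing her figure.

The regions need to be chosen again, because wall without tears is not necessarily whole. Outer muscle can peel off with the myenteric plexus, leaving submucosa that looks like a normal exterior by eye and very nearly so in micrographs. Such a region has less total signal, less fiber length and probably a lower mean. Her outlines may also contain brilliant mesenteric axon bundles lying against the wall, which she could easily miss with TH hidden.

She should code the files to conceal treatment and proceed as follows.

1. Build 3D surfaces of each entire segment from autofluorescence and TH, for example in Imaris.
2. Turn the model through every side, looking for edges where muscle stops. Separate colors for the layers help.
3. Verify in TH that the myenteric and submucosal plexuses are both there, consulting slices when unsure. Faint staining in complete layers stays, since it may be biological.
4. Retain only fully intact wall, and drop any segment without it.
5. Remove bundles that can be followed in from outside. Thresholding them away could erase plexus too.
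6. Leave out the lumen and mucosa, whose contents and dopaminergic cells can contribute nonsympathetic signal.
7. Apply this mask to the original TH channel and divide summed intensity by mask volume.

She should then review the masks in 3D, compare the fraction excluded in each group, and test whether slightly different cuts alter her conclusion. The exclusions rest on anatomy and a few neonatal mouse examples, and neither bias has been quantified, so measuring with and without trimming is worthwhile.

The groups must also share intestinal position and be processed together, because position can change brightness about twofold and batch can matter almost as much. Finally, intensity depends on TH per axon as well as axon number, so a claim about density needs fiber length from the same masks.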